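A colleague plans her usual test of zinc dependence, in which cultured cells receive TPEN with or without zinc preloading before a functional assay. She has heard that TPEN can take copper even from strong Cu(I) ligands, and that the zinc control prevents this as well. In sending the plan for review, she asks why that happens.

Oxygen drives the capture in aerated, zinc-free buffer, converting TPEN-bound Cu(I) into a far more stable Cu(II) complex. Preloaded zinc blocks it over minutes, most likely by being slow to depart. Copper-loaded fibroblasts also lose copper to TPEN, though perhaps through direct Cu(I) binding. Her rescue therefore cannot identify the metal.

She should first try adding the permeant Cu(I) chelator PSP-2 and its copper-loaded form, monitoring viability and confirming copper loss before trusting a negative. If only the free form mimics TPEN and the loaded form is harmless, she should investigate copper.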